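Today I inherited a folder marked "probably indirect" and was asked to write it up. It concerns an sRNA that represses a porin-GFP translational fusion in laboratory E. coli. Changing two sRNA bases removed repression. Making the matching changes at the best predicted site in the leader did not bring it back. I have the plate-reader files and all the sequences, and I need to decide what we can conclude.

Results like these can arise when one sRNA segment pairs at two sites and repression needs both. The mutation breaks two duplexes, and our reporter repairs only one. For now I'll write "inconclusive."

I'll mask the best hit and search the leader and early coding region for other complements to that segment, keeping weak matches and wobble pairs. Then I'll compensate the candidates separately and jointly, testing each reporter with empty vector and both sRNAs. If only the joint change switches repression to the mutant sRNA, both sites contribute.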